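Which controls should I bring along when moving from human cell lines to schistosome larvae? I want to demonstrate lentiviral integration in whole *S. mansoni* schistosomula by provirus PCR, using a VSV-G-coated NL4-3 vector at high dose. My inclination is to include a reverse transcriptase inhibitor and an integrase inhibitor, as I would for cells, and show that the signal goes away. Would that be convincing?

Don't expect it to go away. Those controls suit mammalian cultures, but in whole schistosomula AZT, nevirapine and 118-D-24 leave no detectable reduction, for reasons still unknown. Drug-free larvae do show integration when sequenced, so an unchanged signal isn't a verdict of failure.

Your best bet is heat inactivation backed by junction reads. Run DNase-treated vector beside the same amount heated to 65°C for two hours. Early and late cDNA, sampled at 24–48 hours, should sit near baseline for the latter. Retrotransposon-anchored preamplification with two independent anchor sets should also enrich vector copies, relative to equally diluted unamplified DNA, clearly more in the active sample.

Since heating can prevent entry as well, sequencing is essential. Filter for the vector end plus at least 30 uniquely mapped host bases at mapping quality 30, deduplicate, and collapse sites within 250 bases. In about a tenth, expect the long terminal repeat's terminal CA to meet host DNA directly.

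Report these integrase-type junctions on their own, and rest your claim on them together with the heat-sensitive signal.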